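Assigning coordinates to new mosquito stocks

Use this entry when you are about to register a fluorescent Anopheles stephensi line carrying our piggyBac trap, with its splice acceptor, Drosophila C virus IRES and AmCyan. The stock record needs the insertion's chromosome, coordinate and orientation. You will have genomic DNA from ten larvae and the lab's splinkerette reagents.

1. Use the standard outward-facing primers in the piggyBac ends, because these adjoin the flanking DNA. Reporter anchoring matters for RNA, where cryptic splicing can remove the IRES. Your template is genomic DNA, which splicing leaves intact.
2. Digest the DNA and ligate splinkerette adapters, giving the unknown flank a priming site.
3. Run nested PCR to enrich the insertion's flanks, and sequence the products.
4. Trim away transposon and adapter bases so that the flanks align cleanly, then enter the chromosome, coordinate and orientation in the stock record.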